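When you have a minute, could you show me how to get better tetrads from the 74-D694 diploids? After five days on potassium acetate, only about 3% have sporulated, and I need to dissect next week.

I'd switch to liquid sporulation after a rich pregrowth, and start now so the cultures get seven to ten days. This background often sporulates poorly, so 3% doesn't mean anything is wrong. Keep your current batch too, as it may improve and is already dissectable with patience.

Take two or three independent diploids and check that they grow on YP glycerol, since petites won't sporulate. Grow them overnight in YPD, dilute into YPA (1% yeast extract, 2% peptone, 1% potassium acetate) at an OD600 of about 0.2, and shake at 30°C until they reach about 1. Wash twice in water and resuspend at an OD600 of about 1 in 1% potassium acetate. Add whatever the diploid requires, normally adenine, histidine, leucine, tryptophan and uracil, at about a quarter of the usual concentrations, because auxotrophs can stall without them. Shake at 23 to 25°C with 5 mL in a 50 mL flask for good aeration, and check from day four.

In parallel, I'd try patching twice in succession on fresh GNA plates (5% glucose, 3% nutrient broth, 1% yeast extract, 2% agar), a day each, before moving cells into the same sporulation medium. Some diploids respond better to this. If you need to maintain a plasmid, use selective medium for pregrowth instead.

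For dissection, digest a small pellet in 50 µL of 0.5 mg/mL Zymolyase 100T in 1 M sorbitol for 5 to 10 minutes at 30°C. Gently add 150 µL of sorbitol and put it on ice without vortexing. Spread it thinly on a dry, level YPD plate and choose only clear four-spored asci.

If yields stay low, allow extra hunting time, or use random spore analysis if you only need a particular genotype. Sporulated cultures keep for a couple of weeks at 4°C, so save the best one.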